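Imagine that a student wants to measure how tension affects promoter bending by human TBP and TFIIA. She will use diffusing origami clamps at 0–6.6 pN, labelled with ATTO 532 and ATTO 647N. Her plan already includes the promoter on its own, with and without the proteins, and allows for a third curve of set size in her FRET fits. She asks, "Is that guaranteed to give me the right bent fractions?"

No. It's a workable plan, but it contains an assumption she has to test.

Here is what she is dealing with. Put these proteins on these clamps and you get extra counts at efficiencies around 0.4 to 0.5. Leave out the protein, or use a duplex without origami, and those counts are missing. So a person who checked only the bare clamp could easily mistake them for a bending state. Her duplex with protein shows whether they depend on the construct. It won't tell her whether they are an artefact or a real, partly bent complex that origami encourages. That remains open.

Now for the assumption. Turning up in every condition doesn't mean being the same size in every condition. If the middle area really changes with force and she holds it still, the neighbouring curves absorb the difference, and her bent fractions may be biased.

So what should she do? First, she runs the same labelled promoter as a free duplex, with and without protein, and confirms that the extra counts are absent. Second, she normalises her histograms and fits the protein-free ones with a single Gaussian. Third, she picks protein-containing conditions with well-separated outer peaks, ranging from mostly unbent to mostly bent. Fourth, and this is the step that answers her question, she fits each replicate with the middle Gaussian left out, held fixed and allowed to vary. That costs no more microscope time. She is looking for a free area that is constant within replicate error, and a force trend that survives all three treatments.

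If the area drifts or the trends disagree, she reports how much the answer depends on the fit. If both checks pass, she fixes the area, declares it as a nuisance component, and takes her bent fractions from the two outer peaks. My advice is to go ahead, with those refits written into the plan.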